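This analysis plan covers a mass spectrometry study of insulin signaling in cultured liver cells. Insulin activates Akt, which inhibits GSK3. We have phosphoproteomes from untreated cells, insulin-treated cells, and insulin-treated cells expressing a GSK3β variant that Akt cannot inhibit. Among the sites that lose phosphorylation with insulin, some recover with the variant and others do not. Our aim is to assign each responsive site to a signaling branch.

Such patterns can arise because insulin inhibits both GSK3α and GSK3β, while the variant restores only GSK3β. A site served mainly by GSK3α therefore looks like one outside the family. Pooling the two would undercount GSK3 targets at any level of replication.

Unrecovered sites will initially be labeled "GSK3β insufficient." After confirming that both isoforms are expressed and inhibited, we will add three comparisons.

1. The primary comparison will use separate GSK3α and GSK3β knockdowns, each verified to spare the other. A double knockdown will test redundancy.
2. Two unrelated inhibitors covering both isoforms will be applied without insulin.
3. The insulin receptor and Akt will each be depleted during treatment. Because Akt has many targets, a blunted response will establish only that a site lies downstream.

Sites that follow GSK3α, fall with both inhibitors and require the upstream components will be called "probably GSK3α-mediated," then tested with insulin-resistant GSK3α. We will favor another branch where verified inhibition of both isoforms has no effect or restoring both fails. All other unrecovered sites will remain unassigned.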